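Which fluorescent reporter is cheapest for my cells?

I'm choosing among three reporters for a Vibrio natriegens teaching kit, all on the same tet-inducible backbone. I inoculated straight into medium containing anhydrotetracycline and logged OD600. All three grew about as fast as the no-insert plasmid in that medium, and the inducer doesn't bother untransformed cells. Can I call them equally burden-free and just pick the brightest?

Not yet, because your reference may itself be slowed. In E. coli, anhydrotetracycline supplied from the outset can hold back cells with an empty tet plasmid, masking the cost of an insert. Untransformed cells escape this, so their health doesn't settle it.

Rerun with later induction. Grow at least three independent cultures per plasmid from OD600 0.05 to 0.5, and only then divide each between your usual dose and solvent. Take readings every half hour, diluting as needed.

Look at the no-insert pair first. I can't promise that either the problem or the timing carries over to Vibrio, and this pair tells you whether your reference is sound. If its curves diverge, cut the dose or wait longer, and make sure the reporters still light up.

Once they match, compute log2(final OD / OD at induction) over a preset interval, and subtract each solvent value from its induced partner. A reporter is costly if that number falls below the no-insert plasmid's. With so few doublings left, a tie still allows a small burden.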